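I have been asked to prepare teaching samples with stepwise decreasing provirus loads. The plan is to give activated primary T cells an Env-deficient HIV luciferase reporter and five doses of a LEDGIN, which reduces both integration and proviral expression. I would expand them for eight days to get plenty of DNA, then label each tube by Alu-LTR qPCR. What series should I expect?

The obvious worry is that further rounds of infection will blur the steps, but without Env the reporter can't spread.

What bothers me is the expansion between setting the loads and collecting them. A permanent genetic change still becomes rarer if its carriers lag. After gene editors are delivered with polyethylenimine, the edited share can slide, probably because those cells took up the most toxic reagent and fall behind their neighbours.

My likely laggards are cells expressing the reporter. They appear to be outgrown even with a single-round construct, while silent proviruses persist. So the untreated tube should lose most and the high doses little. I expect compressed steps, possibly in reverse order, which would teach the class that the drug fails to block integration.

I'll seed more cells and collect the teaching DNA around day 3, using Alu-LTR qPCR normalized to a single-copy gene to exclude unintegrated forms. I'll keep part of each culture and repeat the assay around day 7. If the late-to-early ratio grows with dose, only the early tubes get labelled as an integration series.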